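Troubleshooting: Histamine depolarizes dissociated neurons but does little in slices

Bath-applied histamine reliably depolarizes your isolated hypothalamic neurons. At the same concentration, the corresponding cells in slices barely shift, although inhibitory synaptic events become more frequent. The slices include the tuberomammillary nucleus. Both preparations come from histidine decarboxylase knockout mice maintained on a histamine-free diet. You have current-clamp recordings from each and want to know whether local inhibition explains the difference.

A hasty report would call the slice neurons insensitive to histamine, when a direct depolarization may be hidden by opposing input. It would also be premature to declare inhibition responsible, because more synaptic events need not shift the baseline.

In tissue that continuously releases a modulator, the first concern is that the response is already saturated. You would then suppress production and repeat the dose. These mice, however, lack the enzyme that makes histamine and receive none in their food. Their tuberomammillary neurons cannot supply a saturating background, so a synthesis inhibitor would add nothing. Proceed with the usual circuit test.

1. Confirm that the same histamine stock still works on isolated cells. Match the temperature, solutions, and starting potential across preparations.

2. Record a stable slice baseline, apply histamine, and measure the potential between spikes at fixed times that allow for bath exchange. Calculate each response as the potential after application minus the potential before.

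3. In separate slices, block GABA-A and GABA-B receptors, let the baseline settle, and apply the same dose. Interleave time-matched vehicle controls. If disinhibition causes bursting, include glutamate receptor antagonists in both groups.

4. Keep calcium normal and avoid cadmium. Interfering with calcium entry can change the neuron's own conductances as well as its synapses, making a lost response ambiguous.

5. Compare blocker and vehicle responses directly, accounting for cells that came from the same animal. Recovery toward the isolated-cell value supports opposing inhibition.

6. If the response remains small, check drug access by recording nearer the surface or applying histamine for longer. Then check cell identity and consider changes caused by dissociation.

If the blockers restore the depolarization, report that local inhibition offsets it in these knockout slices. Wild-type tissue makes histamine and would need its own assessment.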